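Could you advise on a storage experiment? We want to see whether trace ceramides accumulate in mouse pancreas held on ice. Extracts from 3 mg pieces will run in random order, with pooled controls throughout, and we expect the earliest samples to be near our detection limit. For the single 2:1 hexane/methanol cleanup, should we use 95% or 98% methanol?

Instrument drift is the obvious concern, but your randomisation and pooled controls cover it. I would look instead at the material removed before measurement. When a cleanup sorts by a property that the target partly shares, the remainder understates the original. In brain imaging, for instance, deleting corrupted frames also deletes the largest head movements, so motion averaged over the surviving frames looks reassuringly small.

Your deleted portion is the hexane, which takes ceramides along with the fat. Early samples could fall below detection, making ceramides that were always present seem to appear during storage.

Choose 98%. Ceramides are unusually sensitive to water in this partition, keeping about three quarters of their anhydrous-methanol signal at 2% water and under half at 5%. No chain length is evidently spared. The lower amount already clears most triglycerides and cholesteryl esters and preserves phospholipids and hexosylceramides. Add deuterated ceramide before extraction to correct for losses, and, since a standard cannot restore sensitivity, dilute the cleaned extract less than you would a crude one.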